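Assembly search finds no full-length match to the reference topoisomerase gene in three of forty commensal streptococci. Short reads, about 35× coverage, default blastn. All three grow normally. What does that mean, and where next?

Most likely the gene is present and the assembly or search has missed it. Gyrase and topoisomerase IV are essential, and topoisomerase I is conserved across streptococci, so real loss is very unlikely.

First, consider sequence divergence. Default blastn usually runs megablast, whose 28-base seed suits near-identical sequences, and commensal streptococci can be quite distant from a reference. Rerun with -task blastn, or better, use tblastn with the reference protein, an E-value cutoff of 1e-10 and no coverage filter. A full-length protein match settles it, provided you search it back against a database, since gyrA and parC can be confused, as can gyrB and parE.

The same search will reveal the other main cause, a gene split between contigs. Look for partial hits that cover complementary parts of the query and stop at contig ends. An average of 35× is normally adequate, but local dips happen. Map the reads to the gene and about 2 kb of each flank from the closest of your other 37 isolates, using BWA-MEM or Bowtie2 in local mode, and inspect them in IGV. Continuous coverage near the genome average means the gene is there. Reassembling with SPAdes or Shovill may recover it, and Bandage will show where the graph breaks.

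Also check whether these three are mixed or misidentified. Two related strains in one culture fragment an assembly, so look for excess contigs, inflated genome size and intermediate allele frequencies. Restreak and resequence any mixtures. Average nucleotide identity against type strains will tell you whether you need a different reference.

If it remains unresolved, PCR across the locus from the flanking genes and sequence the product, or get a Nanopore assembly. I'd only believe a deletion or truncation with reads spanning the change and PCR confirmation. Until then, record the gene as not recovered from the assembly.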